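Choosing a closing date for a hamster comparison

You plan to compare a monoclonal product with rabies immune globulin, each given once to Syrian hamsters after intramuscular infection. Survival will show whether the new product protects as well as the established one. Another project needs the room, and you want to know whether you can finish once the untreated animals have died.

Finishing then risks making temporary and lasting protection look identical. In immunocompetent mice with certain lyssavirus infections, one antibody dose can hold off fatal disease for weeks without stopping it. The picture is not uniform across labs, and in hamsters it is something to test with your own products.

Record weight and clinical signs to about day 100. For every product and dosing time, count survivors at the last untreated death and again at the end, and judge protection on the second count. Reserve the room for the full period.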